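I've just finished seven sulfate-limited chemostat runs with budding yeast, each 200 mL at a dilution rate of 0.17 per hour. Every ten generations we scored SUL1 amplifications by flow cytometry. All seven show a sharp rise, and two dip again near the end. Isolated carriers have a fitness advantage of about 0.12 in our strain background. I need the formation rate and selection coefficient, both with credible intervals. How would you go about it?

Fit an explicit chemostat model and take your rate from that. At this advantage, a Wright–Fisher fit can recover selection yet put the rate about three- to fivefold too high, with an interval that misses the true value. Matching effective population size won't prevent this, and the curves will still look good because the rate compensates for errors in timing.

1. Represent ancestral cells, SUL1 carriers and competing beneficial mutants. Let each divide at rS/(S + k), with maximum growth rate r, sulfate concentration S and half-saturation constant k. Balance sulfate feed against consumption and overflow.
2. Simulate from inoculation using Poisson divisions, mutations and washouts, and align generation zero with yours. Calculate selection as ln(2) × (r_carrier/r_ancestor − 1).
3. Train a neural posterior estimator on 100,000 simulations spanning broad log-uniform priors, and retrain independently to check it.
4. Analyse the runs separately, trimming the two late dips if they distort the early fit. Try several assumptions about competing mutations.

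Present the rates as model-based estimates, since your fitness measurements can confirm only the selection coefficient.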